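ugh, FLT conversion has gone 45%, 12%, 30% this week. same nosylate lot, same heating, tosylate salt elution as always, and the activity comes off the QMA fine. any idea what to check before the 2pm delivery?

Check how the QMAs were conditioned first. With a tosylate eluent, most of your base is whatever carbonate or bicarbonate comes off the cartridge, so a different lot, rinse or operator can swing conversion while elution looks fine. Compare those across the three runs, and prepare today's cartridge exactly as for the 45% run, with measured volumes. For a quick check, elute two or three blanks and compare their pH after equal dilution in water.

Next is leftover water. Compare the drying pressure and temperature traces, leak test the reactor, check the nitrogen flow, and open fresh anhydrous solvent. Third is the target water, especially if the bad runs followed a target idle period or line work. Ask the cyclotron operator, and rinse the trapped fluoride with a few milliliters of water.

If you have crude UV traces, look at the 12% run. Mostly intact nosylate suggests too little base or wet fluoride, while consumed precursor with extra byproducts suggests too much base.

For 2pm, I'd use a freshly conditioned QMA, fresh eluent and solvent, and one extra acetonitrile drying cycle if your procedure allows. Ask for enough activity to cover a 12% run. If the swings continue, try adding a few micromoles of bicarbonate to the eluent in a development run, so the base is a measured amount.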